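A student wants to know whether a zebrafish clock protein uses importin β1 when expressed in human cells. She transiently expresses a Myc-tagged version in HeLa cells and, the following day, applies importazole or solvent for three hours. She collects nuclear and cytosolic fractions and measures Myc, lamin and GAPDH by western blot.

**1. If import is blocked, must the cytosolic band get stronger?**

No. That prediction assumes a fixed amount of protein. Importazole can reduce the abundance of a transiently expressed protein within three hours, so both bands may fade. Nuclear fading alone can therefore exaggerate the transport defect.

**2. How can she separate blocked entry from having less protein?**

She should treat a non-nuclear Myc protein, driven by the same promoter, in parallel. Its cytosolic loss estimates the general decline, and its nuclear signal marks background. With N as nuclear Myc over lamin and C as cytosolic Myc over GAPDH, she calculates R = (N_drug/N_solvent)/(C_drug/C_solvent). Dependence is supported if R stays below one in at least three independent experiments, her nuclear band is well above background, and the control shows no comparable nuclear drop.

**3. Can she assume that both proteins decline alike?**

She cannot. Findings vary between laboratories, and the drug may alter the turnover of individual proteins. She should blot unfractionated lysate from both treatments for each construct.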